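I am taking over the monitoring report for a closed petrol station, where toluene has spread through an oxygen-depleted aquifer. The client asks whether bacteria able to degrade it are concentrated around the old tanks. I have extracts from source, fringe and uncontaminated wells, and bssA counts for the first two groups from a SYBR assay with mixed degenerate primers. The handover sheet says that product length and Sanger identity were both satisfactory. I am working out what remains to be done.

I must deep-sequence the bssA products, choosing wells with high counts, low counts and no contamination. That will reveal what the dye has been counting. The handover checks cannot, because unrelated amplicons may be the same length and individually too scarce to disturb a Sanger trace. Together they could make up much of the signal, so missed bssA variants give me no assurance that we are underestimating.

I will order an adapter-tagged version of each primer and reproduce the qPCR mixing ratios. The uncontaminated extracts also need qPCR now. Their apparent counts define this aquifer's background, and I will not describe anything near them as enriched.

Once reads arrive, I will merge pairs, discard poor-quality reads and form clusters at around 97% identity. Searching a general nucleotide database will let ribosomal and other metabolic genes show themselves. Clusters reaching 70% identity and coverage to known bssA become initial candidates. I will check their annotations and their position in a tree of verified references, rooted with pyruvate formate lyase.

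Each cluster then receives a target, off-target or unresolved label. Per well, I want two versions of f: target reads over all quality-filtered reads, and target plus unresolved reads over that same total. I will multiply the counts by both and ask whether the source wells exceed the clean ones. Purification and further PCR skew the mixture, so I cannot present those figures as corrected abundances. A small f, or a difference that fails this check, means new primers based on confirmed local bssA and another round of testing.

Should the deadline come first, the client gets apparent copies with a warning about non-specific amplification. I will not promise an upper limit, because lost DNA and unamplified variants pull the other way. Finally, I will add benzylsuccinates to the next sampling round to look for activity. Genes and metabolites can turn up separately, and degradation remains possible when either is missing.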